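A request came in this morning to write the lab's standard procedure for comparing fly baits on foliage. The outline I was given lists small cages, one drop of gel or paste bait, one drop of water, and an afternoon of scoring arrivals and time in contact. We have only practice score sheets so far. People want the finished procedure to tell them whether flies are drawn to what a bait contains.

The water drop is what I need to change. It soon dries, and even while wet it may interest flies much less than a plain gel does. Against so low a baseline, merely being a moist blob could pass for attractiveness.

My procedure will require each bait opposite agar, with other cages holding agar opposite water to reveal what the blank does alone. Rival baits will also meet directly.

The blank will contain just agar and water, dissolved hot and dispensed at bait volume once safe for the leaf. Users should start near 1–2% and verify, without flies, that it holds a bait-like shape all afternoon. They will randomise sides, add a drinker, record drying and keep scoring residues.

For analysis, I will specify cages as replicates, paired tests for visits, a separate contact-time model, and a repeat covering the time before drying. Pairings stay unpooled, and the headline figure is the bait-to-agar ratio with its confidence interval.

How much water exaggerates attraction is uncertain, so each new colony or morph gets its own agar-versus-water check.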